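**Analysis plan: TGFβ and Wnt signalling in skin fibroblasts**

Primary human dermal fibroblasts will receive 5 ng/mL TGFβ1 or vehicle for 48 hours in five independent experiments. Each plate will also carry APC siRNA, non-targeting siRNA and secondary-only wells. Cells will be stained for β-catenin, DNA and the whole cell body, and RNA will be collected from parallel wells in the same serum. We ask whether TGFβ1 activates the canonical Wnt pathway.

The primary outcome will be the per-cell nuclear:cytoplasmic β-catenin ratio. Nuclear brightness alone is unsuitable because TGFβ can enlarge the entire cellular pool without inducing Wnt transcription.

Cytoplasm will be defined as the segmented cell excluding its nucleus. We will calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background), with backgrounds measured in secondary-only cells. Median ratios will be compared between TGFβ1 and vehicle as five pairs, and both compartment intensities will be tabulated. If spreading changes, we will repeat the calculation with a perinuclear ring.

The assay will be considered responsive only if APC siRNA raises the ratio above non-targeting siRNA. Increases in both nuclear intensity and ratio will then count as evidence for activation. Two brighter compartments with an unchanged or reduced ratio will be reported as accumulation without nuclear enrichment. Dephosphorylated β-catenin, LEF1, TCF7 and collagen I will not count as confirmation, since all can rise without activation.

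Support for this approach comes largely from one cell line, and results elsewhere are mixed. We will therefore test our conclusion against AXIN2 expression in the parallel wells.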